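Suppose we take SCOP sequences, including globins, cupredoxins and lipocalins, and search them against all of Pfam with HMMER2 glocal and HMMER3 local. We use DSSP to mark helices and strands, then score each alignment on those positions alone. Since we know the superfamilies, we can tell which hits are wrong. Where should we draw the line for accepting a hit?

You might bet that HMMER2's errors will look best, now that their forced loops cost nothing. Expect the reverse. HMMER3 reports preselected, high-scoring fragments, which probably contributes, although the cause is unsettled. So draw two lines. For each program, divide the number of wrong hits passing a trial cutoff by all the wrong hits it reported, and adjust until you reach your target fraction. HMMER3's line should fall around a hundredfold to a thousandfold lower. Treat that as provisional, and try your lines on superfamilies you set aside.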